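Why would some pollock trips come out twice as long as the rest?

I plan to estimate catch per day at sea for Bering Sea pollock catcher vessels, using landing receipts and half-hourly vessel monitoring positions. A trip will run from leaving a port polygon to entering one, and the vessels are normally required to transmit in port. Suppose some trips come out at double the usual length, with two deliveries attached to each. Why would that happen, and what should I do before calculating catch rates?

Best answer: Check those trips for a missed port call. In this fishery, about one trip in eight can lack an in-port record at its start or end, despite the requirement. Polygons miss some calls altogether, which merges two trips and can more than double the apparent duration. Time at the dock then counts as time at sea and lowers your catch rate.

Breaks in transmission are probably the main reason, though misplaced zones and quick stops between reports may play a part. Rebuild the trips as follows.

1. Draw a zone for every port and floating processor. Use a radius of 10 nautical miles where boats approach only to call, and less near fishing grounds or passing traffic.
2. Find hidden calls by combining distance from port, speed and time between records, with thresholds tuned for each port. This is the step that separates merged trips. A boat that steams toward port, goes silent for hours and reappears outbound is a strong candidate. If a gap is too short for a detour to any port or processor, keep the trip whole.
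3. Take missing end ports from the receipts, checking their dates. If reaching the listed port needs an impossible speed, such as over 14 knots for a 12-knot boat, use the port nearest the last record before the gap.
4. Extend each trip to the dock. Extrapolate linearly in small zones. In large ones, add the mean boundary-to-dock time from gap-free tracks for that port and direction.

Across the fleet, durations built this way generally agree with observer records, although the approach has not been compared with polygons alone. Durations under about 12 hours appear biased, and gaps over four hours, brief stops and relocated processors can still conceal calls. Flag those cases, rematch the receipts, and divide catch by the rebuilt days at sea.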